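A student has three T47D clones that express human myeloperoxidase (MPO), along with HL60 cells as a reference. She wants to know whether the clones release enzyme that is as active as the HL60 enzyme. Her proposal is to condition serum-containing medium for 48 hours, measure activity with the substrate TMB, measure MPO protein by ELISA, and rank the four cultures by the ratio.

**1. Why might her ranking fail to describe the enzyme as it leaves the cells?**

While secreted MPO sits in the medium, hydrogen peroxide permanently inactivates it, and serum does not prevent this. Inactive MPO still registers in the ELISA, so activity divided by antigen, the specific activity, comes out too low. The size of the loss depends on the cell line. She could therefore end up ranking the cultures by how much damage their enzyme suffered.

**2. How should she grow and harvest the cultures?**

The essential change is to keep catalase, which destroys peroxide, in all four cultures for the entire 48 hours. She should supply fresh catalase-containing medium every 24 hours. This prevents nearly all of the loss in HL60 and MPO-expressing T47D cells. The dose needed is not settled, but 0.5 µM is a starting point that T47D tolerates. At harvest she should add 50 nM catalase as a precaution. That last addition cannot replace the earlier ones, since enzyme damaged during growth never recovers.

**3. How should she assay the samples and act on the result?**

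Catalase would use up the peroxide needed for the TMB reaction, so it has to be removed. She should coat high-binding plates with polyclonal anti-MPO antibody at 2 µg/mL, capture MPO from each medium, wash, and develop with TMB for 30–45 minutes. Total MPO belongs in separate wells, because bench experience shows that the activity reaction can destroy antigen. Both assays need a standard curve of purified MPO.

She then divides activity by antigen for each culture and compares the value with that of the purified enzyme. If it remains far lower, she should repeat the cultures with more catalase. Otherwise, she should use these protected values to compare her clones with HL60.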